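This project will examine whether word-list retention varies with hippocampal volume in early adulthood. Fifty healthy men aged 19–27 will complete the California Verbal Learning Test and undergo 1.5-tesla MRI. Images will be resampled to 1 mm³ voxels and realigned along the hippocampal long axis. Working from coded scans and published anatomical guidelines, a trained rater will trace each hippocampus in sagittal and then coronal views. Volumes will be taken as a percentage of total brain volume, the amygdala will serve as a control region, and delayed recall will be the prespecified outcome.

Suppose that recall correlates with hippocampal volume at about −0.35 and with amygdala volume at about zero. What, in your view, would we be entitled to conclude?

If this result turned out to be wrong despite coded scans and a quiet amygdala, I would look first at the tracing. A rater can gradually shift where the hippocampal tail ends, and the amygdala wouldn't reveal that. But to create a correlation, the shift must track recall, which the rater doesn't know. Even if tracing order correlated with measured volume at a substantial 0.4, its chance correlation with recall would typically be about 0.15, contributing roughly 0.06 in either direction. A consistently generous rater would barely change the ranking, and random boundary errors would tend to weaken the association. Unless the codes follow performance, I can't get −0.35 from tracing.

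Next I would look at the denominator. Hippocampi don't grow in full proportion to the brain, so larger brains tend to have smaller hippocampal percentages. If larger-brained men also recalled more, a negative correlation could follow. Taking rough values of −0.4 for the first link and 0.1 to 0.2 for the second, I get only −0.04 to −0.08. The amygdala, divided by the same quantity, should also share some of that effect. Entering brain volume as a covariate would check this easily, and I expect the association would remain.

I think we could conclude that, in these healthy young men, a relatively larger hippocampus goes with modestly poorer delayed recall. The result has a two-sided p of about 0.01 and accounts for about 12% of the variance, with a 95% interval of roughly −0.57 to −0.08. The amygdala result is consistent with regional specificity, although claiming that requires comparing the two correlations directly. We couldn't conclude that smaller size causes better memory, that developmental pruning explains it, or that it extends to women, older people or patients.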